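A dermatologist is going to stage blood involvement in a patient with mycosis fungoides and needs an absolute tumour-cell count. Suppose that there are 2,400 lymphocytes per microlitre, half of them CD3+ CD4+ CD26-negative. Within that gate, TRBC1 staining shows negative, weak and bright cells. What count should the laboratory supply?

The weak cells stand out, because TRBC1-only staining can make benign or neoplastic T-cells spuriously dim. Each αβ cell uses one isoform, so polytypic populations mix TRBC1 and TRBC2, whereas clones share one. Dimness identifies neither, so stain both together within the CD4+ CD26-negative T-cell gate.

Restriction means that one isoform exceeds 85%. The TRBC2-positive to TRBC1-positive ratio must therefore exceed 85/15, about 5.7, or fall below 15/85, about 0.18. If the population is polytypic, do not count it as tumour. If it is restricted and fits the patient's lymphoma phenotype, report approximately 2,400 × 0.5 = 1,200 cells per microlitre.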